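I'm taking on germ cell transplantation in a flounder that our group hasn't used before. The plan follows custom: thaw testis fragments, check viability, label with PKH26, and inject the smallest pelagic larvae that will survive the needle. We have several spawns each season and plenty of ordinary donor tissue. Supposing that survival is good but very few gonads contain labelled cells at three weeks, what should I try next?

I'd be tempted to raise the dose or go younger still. Both would leave one assumption unexamined, which is that the least developed host is the best. Low immunity helps only if the target tissue can take the cells, and a tissue under construction might do so for just a few days.

The flounder gonad might not have reached those days when I inject. Then I'd be spending a season adjusting cell preparations that were never at fault.

Senegalese sole gives me grounds to try older fish. Its uptake is highest as metamorphosis starts, about day 10 at 22 °C, reaching roughly a quarter of larvae, with less than half that earlier or later. A brief gonadal window is only a proposed explanation, and I can't borrow the date. I'll hold dose and preparation constant and inject before, at the start of, late in and after metamorphosis, across several spawns with uninjected controls. If flounder resembles sole, the group just starting metamorphosis should stand out, and I'll adopt that stage.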